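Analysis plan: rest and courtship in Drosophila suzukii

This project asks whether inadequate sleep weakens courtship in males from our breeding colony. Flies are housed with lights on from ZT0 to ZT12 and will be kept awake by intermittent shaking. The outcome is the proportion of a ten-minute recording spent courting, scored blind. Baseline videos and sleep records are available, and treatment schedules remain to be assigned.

The primary contrast will compare males shaken over ZT12-ZT4, at 15 seconds per minute, with undisturbed males tested simultaneously. Night-only treatment could conceal an effect: melanogaster courtship largely withstands ZT12-ZT0, falls after ZT16-ZT4 and drops severely after sixteen hours. A pilot will check whether this transfers to suzukii.

The second contrast will compare the sixteen-hour group with males shaken over ZT20-ZT4 at 30 seconds per minute, matching cumulative agitation and finishing time. We will interpret a deficit as supporting sleep loss only if these males court substantially more.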